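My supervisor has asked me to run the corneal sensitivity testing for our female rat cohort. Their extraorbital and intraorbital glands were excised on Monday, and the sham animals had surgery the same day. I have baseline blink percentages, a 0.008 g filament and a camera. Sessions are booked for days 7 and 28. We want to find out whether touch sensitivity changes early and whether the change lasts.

What exactly will I count as a response? On day 7 these eyes might blink less than shams while I press, yet blink readily as I pull away. A simple tally could disguise that deficit as hypersensitivity. I cannot assume this happens in females, since support for it is slim and comes from males, but I can film so that I will know.

The camera must show the tip and lids together. I will make ten central presses per eye, aiming for one second each, and allow half a second after removal for release blinks. Both timings need settling on coded practice videos.

For each press I will log two answers: did closure start during contact, and did a new closure start just after removal? The percentage of valid presses with a yes to the first is my main result. The percentage with a yes only to the second is release-only, and adding them gives the combined score. All three get reported on both days.

I should also sample matching unstimulated intervals, check that shams respond about half the time, and ask how the baselines were scored before using them.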